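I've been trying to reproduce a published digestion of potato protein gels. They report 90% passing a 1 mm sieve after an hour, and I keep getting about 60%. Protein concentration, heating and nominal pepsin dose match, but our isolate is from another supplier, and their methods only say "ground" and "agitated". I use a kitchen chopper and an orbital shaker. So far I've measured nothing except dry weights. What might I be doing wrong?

You may be doing nothing wrong. My first suspect is the starting particle size, since a kitchen chopper can leave much coarser pieces than their grinding did. In order, I'd check these:

- Your pieces may start too large. Wet sieve freshly chopped gel, then try pressing it through a 1 to 2 mm mesh for a finer, repeatable start.
- Shaking may be too gentle. If your gel is sticky, even fine pieces may stay on the sieve as clumps, so look at the digest in a dish before diluting or rinsing, which can break them up. If pieces sit in a heap or clump, increase the speed until they stay suspended, or use a stirrer.
- Digestion may be slow. Protein pushes the pH up, so check it every 10 to 15 minutes and readjust to their value. Match pepsin by measured activity, since units per milligram vary.
- Your isolate may gel differently. Potato isolates vary in salt, patatin and protease inhibitor content, so compare specifications and match the gelling pH and salt.

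Start with one run comparing your usual method, finer gel, stronger mixing and no pepsin, sieving at zero and 60 minutes. Rinse the retained solids consistently before drying. Whichever change closes the gap is your lead, while similar results with and without pepsin point towards weak digestion.

Also ask the authors about their grinder, agitation and sieve rinsing, and for a little isolate. If only their powder reaches 90%, you have a real ingredient difference to report.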